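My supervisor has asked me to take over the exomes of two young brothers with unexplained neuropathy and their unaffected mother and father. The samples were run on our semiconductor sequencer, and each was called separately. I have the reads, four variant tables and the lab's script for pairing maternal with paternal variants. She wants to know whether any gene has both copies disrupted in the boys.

Semiconductor sequencing struggles with homopolymers, so a carrier parent could be labeled reference beside one, and our script would quietly lose the gene. I'll make my list from the boys instead, admitting any gene where they share two or more rare heterozygous coding or splice-region changes. Only then will I consult the parental tables for phase and priority. When a change appears in neither table, I'll look for it in the parents' raw alignments before deciding. The platform also creates false calls, so I'll compare unrelated samples and confirm promising pairs by Sanger sequencing.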